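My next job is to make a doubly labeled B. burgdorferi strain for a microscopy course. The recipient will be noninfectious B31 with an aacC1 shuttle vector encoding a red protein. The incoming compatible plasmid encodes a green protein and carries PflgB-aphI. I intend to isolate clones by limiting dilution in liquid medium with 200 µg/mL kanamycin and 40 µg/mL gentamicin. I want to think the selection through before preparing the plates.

These two markers together make me pause. When noninfectious B31 already carries PflgB-aphI on a shuttle vector, it grows in liquid at 40 µg/mL gentamicin, with the cassette as the chief suspect. Anyone adding a gentamicin marker to that parent should titrate first, because growth at the standard dose does not identify transformants.

My order is the reverse. The recipient has aacC1, and the drug that must stop untransformed cells is kanamycin. Gentamicin-resistant B31 is stopped in liquid by about 50 µg/mL kanamycin, so the standard 200 gives me a margin of roughly fourfold. Gentamicin is there only to maintain the resident plasmid. Any extra gentamicin tolerance in the new clones would have no bearing on which cells survive the kanamycin.

I can therefore follow the ordinary procedure.

1. I'll grow the recipient with gentamicin and prepare electrocompetent cells.
2. I'll electroporate one aliquot with the green plasmid and another without DNA, as I would for any transformation.
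3. Both will recover overnight in medium without antibiotics.
4. I'll add kanamycin to 200 µg/mL and gentamicin to 40 µg/mL, then distribute dilutions into 96-well plates, treating the no-DNA sample identically.
5. I'll incubate at 34°C in 5% CO2, watch for wells turning from red toward yellow, and check those for motile spirochetes by dark-field microscopy. The no-DNA wells should stay empty throughout.
6. I'll pick from a dilution at which only a small fraction of wells grow, so that each is likely to have started from one cell.
7. I'll confirm both plasmids by PCR, check both colors and freeze stocks.

This job calls for neither a preliminary gentamicin titration nor a higher dose. I'm going ahead with 200 µg/mL kanamycin and 40 µg/mL gentamicin as planned.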